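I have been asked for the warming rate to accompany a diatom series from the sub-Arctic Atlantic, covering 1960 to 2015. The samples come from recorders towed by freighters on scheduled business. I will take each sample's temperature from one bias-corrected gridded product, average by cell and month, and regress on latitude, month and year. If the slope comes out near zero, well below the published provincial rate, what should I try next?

Most people would blame the change from buckets to engine intakes, but my temperatures come from a product already corrected for that.

What I don't control is where each year's values come from. If the point of sampling creeps along a steep gradient, the creep can outweigh a slow change in the whole. I remember that plasma on a glass-fibre strip gives more protein next to the red cells, though nobody knows why. Cutting successive strips farther out would suggest falling protein in identical blood.

My strip is the ocean, and longitude is left loose. Ten degrees toward colder water, at an illustrative 0.1°C per degree, would cancel a full degree of warming. I might then declare that the province hasn't warmed. Indeed, a flat slope is what to expect from sub-Arctic recorder locations, where the bias rivals the entire signal despite my covariates. Moving routes are the likely explanation, though unproven.

So my next step is to run the identical regression on every cell and month in the province, from the same product, and compare year slopes and intervals. If they differ, I will split each sampled temperature into its fixed cell-and-month climatology and an anomaly, and refit both. Any climatology trend must come from sampling, while the anomaly trend estimates local warming. Until the mismatch is resolved, the diatom trend goes out labelled as applying to sampled locations, unattributed to regional warming.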